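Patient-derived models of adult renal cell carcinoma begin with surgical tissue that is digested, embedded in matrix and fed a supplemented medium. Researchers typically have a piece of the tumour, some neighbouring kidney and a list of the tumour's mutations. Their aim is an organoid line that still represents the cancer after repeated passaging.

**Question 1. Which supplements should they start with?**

Keep EGF at 50 ng/mL, and exclude A83-01 and R-spondin1 from the day of plating. The cancer usually depends on EGF but can do without the other two. Normal epithelium carried along in the digest gains from both, so an all-inclusive recipe may help it take over.

**Question 2. Wouldn't the mutations suggest the opposite?**

They would, which is why dependence must be measured. Autocrine signalling after VHL loss makes EGF seem expendable, and the scarcity of Wnt and TGF-β pathway mutations makes R-spondin1 and A83-01 seem necessary. Acting on that logic deprives the tumour while supplying factors that help its competitor.

**Question 3. How is a useful omission identified?**

Grow several tumours and normal kidney side by side at equal density, taking one ingredient at a time out of a rich medium. Express two-week counts as fractions of each sample's rich-medium count. Look for preserved tumour growth and morphology alongside reduced normal growth. Then passage in the final recipe while monitoring tumour mutations, as its benefit in mixed cultures remains unquantified.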